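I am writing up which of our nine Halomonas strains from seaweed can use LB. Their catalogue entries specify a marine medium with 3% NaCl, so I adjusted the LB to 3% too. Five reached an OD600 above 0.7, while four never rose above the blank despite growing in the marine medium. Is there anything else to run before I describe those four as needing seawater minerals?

The salt a Halomonas strain needs changes with its base medium, and LB often demands more. Failure at 3% therefore doesn't establish a mineral requirement. Retest in unsupplemented LB containing 80 g total NaCl per litre, which rescues most low-salt failures, and use 20 g/L as your second choice. Include marine medium viability controls, wait up to 14 days from frozen stock, and passage anything that grows in the same LB again. Leave persistent failures in marine medium, and write that a mineral is required only if adding it restores growth.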